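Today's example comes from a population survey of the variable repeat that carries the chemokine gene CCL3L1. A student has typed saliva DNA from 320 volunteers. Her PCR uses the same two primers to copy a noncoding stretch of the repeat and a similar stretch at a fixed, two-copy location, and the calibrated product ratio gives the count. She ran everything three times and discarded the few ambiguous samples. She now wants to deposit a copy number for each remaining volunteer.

Ask yourselves what her second and third runs could have revealed. They could catch a pipetting slip. They could never catch a repeat copy with an altered primer site, because that copy would fail in all three. Its owner would receive a beautifully reproducible integer that is one too small. The risk is particularly high in sequence under little constraint, such as a pseudogene.

So her deposit should describe these as copies detected by one paralog ratio test, with a note that they lack independent confirmation and that primer-site variants can lower a count, usually by one. A two means probably two, possibly three. She should not raise anybody's number on suspicion.

To remove that qualification, she needs six steps, and the first does most of the work.

First, she retypes samples, including the unambiguous ones, at several positions, ideally within functional genes. Multiplex ligation-dependent probe amplification will do, as will roughly three ratio assays sharing neither primer sites nor reference loci. Where these agree, the worry largely ends.

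Second, she lists signed differences before combining anything. Repeated deficits of one in a single assay point to a hidden target copy, whereas a doubled ratio could mean a hidden reference copy.

Third, she amplifies disagreeing samples from flanking primers and sequences cloned products. Only about 1/N of target clones will carry the variant in someone with N copies, so she picks more clones as N rises. Variant clones should fail in her original PCR, and ordinary ones should work.

Fourth, she calculates q, the fraction of all copies missed. Assuming random distribution, 1 − (1 − q)^N gives each person's risk. She cannot borrow q, since it depends on primers and population.

Fifth, she checks whether her histogram sits below multi-marker results for comparable populations.

Sixth, she revisits the discarded samples, since losing high counts would pull it lower still.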